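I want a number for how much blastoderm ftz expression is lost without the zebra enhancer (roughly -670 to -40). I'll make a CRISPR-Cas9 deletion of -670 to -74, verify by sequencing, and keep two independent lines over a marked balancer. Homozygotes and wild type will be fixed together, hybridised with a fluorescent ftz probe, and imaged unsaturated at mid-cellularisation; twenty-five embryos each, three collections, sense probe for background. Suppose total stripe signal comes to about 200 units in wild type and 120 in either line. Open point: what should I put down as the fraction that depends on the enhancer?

Quantitative hybridisation assumes that the probe detects the same target equally well in both samples. That holds here: the deletion lies upstream of the transcript, and the embryos are fixed together, matched for stage and imaged unsaturated. Homozygotes must be recognised by a balancer marker scoreable at blastoderm, which is routine.

Deletion analysis is simplest for an enhancer acting independently, whereas ftz also has other stripe elements and autoregulation. These could buffer or amplify the loss. That would matter when assigning an additive share of normal transcription to the enhancer, but such responses are properly part of how much expression is lost without it.

The deletion also leaves about 34 of roughly 630 base pairs. This remnant might retain some activity, but it is unlikely to substitute for much of an element built from many dispersed binding sites.

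With background subtracted, the figure to record is (200 − 120)/200, or about 40%, with 60% remaining. It should be described as the net loss of total ftz stripe signal at mid-cellularisation on deleting −670 to −74, reproduced in two independent lines.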